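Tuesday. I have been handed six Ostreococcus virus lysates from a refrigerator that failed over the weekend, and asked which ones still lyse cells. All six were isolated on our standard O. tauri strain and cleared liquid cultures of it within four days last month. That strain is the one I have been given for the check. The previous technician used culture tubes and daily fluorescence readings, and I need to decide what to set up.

The only host here is the isolation strain, and these very stocks recently cleared it in liquid. That settles the choice of assay.

I would want soft agarose alongside the tubes if I were asking which other strains these viruses can lyse. Less susceptible hosts can stay green in liquid yet clear on plates, so a survey in tubes can give too narrow a range. But I have no unfamiliar host to classify. I already know that active virus produces an obvious collapse in this strain and this format. Tubes will do.

I will split one exponentially growing culture into duplicate tubes for each lysate, keeping last month's volumes, light and temperature. I will include untreated tubes and a properly stored reference virus, then divide each daily fluorescence reading by the untreated value.

A collapse means that the stock still lyses its host, although it does not prove the titre is unchanged. I will follow any green tubes for about fifteen days. If they persist while the reference clears, I will flag those stocks as having lost activity.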